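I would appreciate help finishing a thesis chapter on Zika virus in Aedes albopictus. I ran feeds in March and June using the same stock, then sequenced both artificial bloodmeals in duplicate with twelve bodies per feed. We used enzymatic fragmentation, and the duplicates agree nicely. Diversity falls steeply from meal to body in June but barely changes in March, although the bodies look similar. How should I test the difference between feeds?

Examine the June meal first, since one stock should give similar inputs. That batch may carry false G>U calls from guanine oxidized in blood. Enzymatic fragmentation cannot undo this, and duplicates would share it.

Call variants separately at matched depth, including those under 1%. For each of the twelve changes X>Y, record the count and the fraction of all bases at consensus X sites that read as Y. Work in genome orientation so G>U stays separate from C>A. Then compare both meals with the bodies and map the calls. You are looking for rare, dispersed G>U enriched in June's meal alone.

If you find it and March is unaffected, use March as the baseline for both feeds, or sequence the stock. Otherwise, where an excess leaves no clean baseline, remove G>U in the affected frequency range from every sample and label those calls uncertain.

Recompute per-site diversity, 1 − Σp² over allele frequencies p, with and without G>U before testing the feeds. Support for this explanation is thin, so skip the correction if the spectra match.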